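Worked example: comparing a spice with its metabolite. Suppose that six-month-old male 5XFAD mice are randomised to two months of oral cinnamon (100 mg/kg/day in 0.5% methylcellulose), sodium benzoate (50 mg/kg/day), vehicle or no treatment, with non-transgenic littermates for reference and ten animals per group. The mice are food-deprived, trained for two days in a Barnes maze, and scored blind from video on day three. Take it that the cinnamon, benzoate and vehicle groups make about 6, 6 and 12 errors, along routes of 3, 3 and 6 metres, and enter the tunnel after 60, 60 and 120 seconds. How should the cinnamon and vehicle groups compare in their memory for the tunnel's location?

Cinnamon-treated mice reach the tunnel in half the time, but a mouse can also escape sooner simply by moving faster. If that were the explanation, the treated mice would cover a similar distance and visit a similar number of wrong holes, only more quickly.

The numbers let us check. The cinnamon group travels 3 metres in 60 seconds and the vehicle group 6 metres in 120 seconds, so both average 5 centimetres per second. The whole saving in time comes from a shorter route, with 6 errors instead of 12. Nor are the treated mice making fewer errors by sitting still, since they keep the same pace and finish the task. Activity therefore does not account for the difference.

Both groups share the vehicle, dosing and food deprivation, and allocation was random and scoring blind. Taking the group averages as given, the cinnamon-treated mice remember the tunnel's location better than the vehicle-treated mice, with half the errors, distance and time, and they perform as well as the mice given benzoate.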